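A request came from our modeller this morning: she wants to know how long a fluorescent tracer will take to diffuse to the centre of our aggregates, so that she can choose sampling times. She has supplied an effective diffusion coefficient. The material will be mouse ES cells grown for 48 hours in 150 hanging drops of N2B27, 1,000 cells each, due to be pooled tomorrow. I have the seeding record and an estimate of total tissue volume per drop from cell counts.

Diffusion time scales as radius squared over the diffusion coefficient, so everything rests on the radius. I could turn the volume per drop into one sphere, but that borrows a rule from drops with serum and LIF, or from N2B27 in round-bottomed wells. In N2B27 drops, this many cells usually end up in several unequal aggregates.

How much would that matter? With k equal spheres, radius scales as k^(-1/3), and diffusion time as k^(-2/3). If k were four, each would have 63% of the assumed radius and fill in about 40% of the time. She could miss most of the uptake.

Here is what I'll do.

1. Tomorrow, before anything is pooled, I'll photograph about ten undisturbed drops and take the mean aggregate count as k. The evidence for this behaviour is slim and gives no dependable number, so I need our own.

2. I'll work out the expected harvest as 150 × k × the fraction recovered. The average aggregate will have started from no more than 1,000/k cells.

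3. I'll use those pictures to choose the magnification, number of fields and debris threshold. The little aggregates stay in, since they fill first and dictate her earliest time point.

4. After pooling, I'll count and measure promptly. A count far below my prediction would point to loss, fusion or too high a threshold, even if it happened to be 150.

5. I'll calculate the characteristic time r²/D from each measured radius, since the equal-sphere formula is only a guide. She will get the counts per drop, the whole size distribution and the resulting range of times.

If her model needs a single radius, I'll offer a fresh batch from a counted suspension in non-adherent, round-bottomed 96-well plates, verify one aggregate per well at 48 hours, and keep them apart until the assay.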